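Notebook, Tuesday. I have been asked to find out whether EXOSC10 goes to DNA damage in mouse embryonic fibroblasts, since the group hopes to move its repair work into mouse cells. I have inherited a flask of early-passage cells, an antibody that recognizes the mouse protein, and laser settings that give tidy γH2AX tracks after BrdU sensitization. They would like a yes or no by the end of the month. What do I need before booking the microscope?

First I should stain undamaged fibroblasts. If nucleoli hold most of the EXOSC10, I could overlook faint tracks and wrongly answer no. In that case I'll give 40 nM actinomycin D for an hour before lasering, to suppress polymerase I and free the protein. That recipe comes from HeLa, so I'll titrate to the lowest dose that dims nucleoli and brightens the nucleoplasm. Overshooting would inhibit polymerase II and weaken recruitment, so I'll confirm that nucleoplasmic ethynyl uridine labelling persists. I also need laser-only and drug-only dishes, both stained for EXOSC10 and γH2AX.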